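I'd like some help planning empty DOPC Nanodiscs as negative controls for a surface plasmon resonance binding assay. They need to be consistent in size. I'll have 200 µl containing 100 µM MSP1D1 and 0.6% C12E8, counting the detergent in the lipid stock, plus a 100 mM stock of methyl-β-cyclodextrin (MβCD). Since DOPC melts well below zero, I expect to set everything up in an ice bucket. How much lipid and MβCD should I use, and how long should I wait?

Take the assembly off the ice and run it at 30 °C. When MβCD removes C12E8, DOPC makes fewer and less uniform empty discs at cool temperatures, so its low melting point does not ensure the consistent controls you need. Yield levels off in about 10 minutes at 30 °C, and a long wait at 20 °C does no better.

1. Include 3.3 mM DOPC, giving 33 lipids per MSP1D1, and keep total C12E8 at 0.6%. You can use 20 mM MES/Tris pH 6.5, 50 mM NaCl and 5 mM MgCl₂, without glycerol.
2. Convert the detergent concentration: 18.6 × 0.6 is about 11.2 mM, so your 200 µl needs 22 µl of MβCD stock for an equimolar dose. Adding more lowers empty-disc yield.
3. Warm the mixture for 5 minutes at 30 °C, add the MβCD and mix at once.
4. Keep it at 30 °C for 10–15 minutes.
5. Spin for 20 minutes at 100,000 × g, then run detergent-free size exclusion, both at 4 °C.

Pool the centre of the disc peak for your controls.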